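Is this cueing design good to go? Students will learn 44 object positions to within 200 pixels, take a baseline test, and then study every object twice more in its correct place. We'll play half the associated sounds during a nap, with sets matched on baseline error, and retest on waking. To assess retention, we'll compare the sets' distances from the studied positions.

A forgiving criterion followed by scoring against the truth makes me look at what people will actually be remembering. They can carry a slightly wrong position forward, and a cue probably preserves it. Distance from the target then hides much of the sideways wandering that cueing prevents, and distance from the baseline placement is the more direct measure.

For that to hold, though, the baseline placement must still represent the memory when the cues arrive. Your students see the correct positions twice in between, so their offsets don't pass into the nap uncorrected. Movement away from a baseline response could simply be successful learning.

The studied position is therefore the right reference. Run the design as written, subtract mean cued error from mean uncued error for each student, and test those differences against zero.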